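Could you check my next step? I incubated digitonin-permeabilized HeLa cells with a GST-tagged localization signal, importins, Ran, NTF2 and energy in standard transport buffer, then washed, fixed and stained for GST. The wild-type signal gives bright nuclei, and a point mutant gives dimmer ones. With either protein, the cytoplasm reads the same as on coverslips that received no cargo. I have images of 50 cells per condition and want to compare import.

Go ahead with the images you have. Cargo sometimes sticks to cytoplasmic remnants after digitonin treatment, making import look weak, and that calls for 0.01% Triton X-100 in the transport mix with a check of nuclear integrity. Your cytoplasm matches the no-cargo coverslips, so there is nothing to suppress. Keep your buffer as it is.

Outline the nuclei, subtract the mean nuclear intensity of the no-cargo sample, and compare mutant with wild type at identical imaging settings. Repeat on independent days, including the usual controls without importins or energy.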